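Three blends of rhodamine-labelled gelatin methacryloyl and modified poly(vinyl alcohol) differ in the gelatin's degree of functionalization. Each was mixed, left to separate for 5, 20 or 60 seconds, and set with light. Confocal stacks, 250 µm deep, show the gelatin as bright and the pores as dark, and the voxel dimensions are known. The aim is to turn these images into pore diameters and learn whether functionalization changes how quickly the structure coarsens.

Start with how the image forms. As the blend coarsens, growing pores can trap droplets of gelatin. These carry the same dye as the walls, so a correct segmentation calls both matrix.

A distance transform gives each pore voxel its distance to the nearest matrix voxel. In an empty sphere of diameter D, this peaks at D/2. Now add a central droplet of diameter d. At radius x, the distance becomes the smaller of x − d/2 and D/2 − x. It peaks where these are equal, at (D − d)/4, so:

Largest inscribed diameter = (D − d)/2.

Even as d approaches zero, half the diameter is lost. Off-centre droplets cost less, but the bias remains downward, and local thickness inherits it. If only one blend traps droplets, it will appear to coarsen more slowly, however good the threshold.

The remedy is therefore to count droplets as pore space.

1. Look through the pore interiors of all three blends, especially at 60 seconds.
2. Correct for dimming with depth, segment, and save that mask for phase fractions.
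3. Label connected matrix components in 3D, since a droplet is entirely surrounded by pore, whereas a strut only looks that way in a slice. Judge components at the stack boundary by eye.
4. Reassign confirmed islands to pore in a copy, recording their volume fraction.
5. Calculate calibrated diameters from both masks for every sample. Specify mean local thickness, which is volume-weighted, or twice the maximum distance, which is the largest inscribed diameter.
6. Measure wall to wall by hand in affected and droplet-free stacks, using the latter to find the offset between methods. This check matters because filling rests on geometry and lacks experimental validation. Report marked manual values wherever droplets and walls are inseparable.
7. If pores outgrow the stack, image deeper or use in-plane widths throughout.

Finally, plot diameter against time. Any gap between blends that closes after filling came from inclusions.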